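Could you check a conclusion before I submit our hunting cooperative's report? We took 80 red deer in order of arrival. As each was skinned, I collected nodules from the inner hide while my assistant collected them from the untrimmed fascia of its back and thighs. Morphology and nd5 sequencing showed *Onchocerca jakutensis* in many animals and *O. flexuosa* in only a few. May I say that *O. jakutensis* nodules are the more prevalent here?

Yes, report that, giving each species' positive animals out of 80 with a binomial confidence interval. Such a ranking is suspect when only hides have been searched, because *O. jakutensis* nodules peel away with the skin while those of *O. flexuosa* mostly remain over the back muscles. Your assistant searched that very fascia before trimming, so both species had the opportunity to be found. Taking deer in arrival order also avoided selection for visible infection. The ordinary calculation applies, and you need no further sampling.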